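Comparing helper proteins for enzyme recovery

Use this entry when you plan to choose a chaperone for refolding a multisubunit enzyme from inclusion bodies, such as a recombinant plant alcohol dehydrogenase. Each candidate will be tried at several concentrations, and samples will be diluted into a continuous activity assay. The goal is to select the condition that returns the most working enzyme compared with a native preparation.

1. View whole traces before accepting initial rates. Trigger factor delays assembly of largely folded rabbit GAPDH monomers, increasingly so at higher doses, and early rates miss the later activity. Whether other pairs do this is an open question.
2. If traces accelerate, record until they stop steepening, because stopping sooner undercounts recovery.
3. Divide the steepest sustained slope by that of equally concentrated native enzyme. This counts the activity that emerges late.
4. Assay a lagging, low-chaperone sample with and without chaperone topped up to your highest carryover, since carryover might depress even the final slope. Do the same with native enzyme to detect direct effects.

Is this certain to capture the full yield? No. GAPDH yields obtained this way can still decrease at high trigger factor, and lengthy assays can exhaust substrate or accumulate product.

Choose conditions by initial rate where traces start straight, and by the steepest stretch where they lag. If topping up lowers the final slope, equalize carryover before picking a winner.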